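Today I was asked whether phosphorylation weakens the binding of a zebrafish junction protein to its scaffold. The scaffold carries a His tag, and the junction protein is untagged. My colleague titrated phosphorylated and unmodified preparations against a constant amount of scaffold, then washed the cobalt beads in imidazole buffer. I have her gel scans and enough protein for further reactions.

Most people would start by dividing each junction protein band by the scaffold band in its lane. That assumes scaffold loss has nothing to do with binding. If complexes withstand imidazole better than free scaffold, the stronger binder gets divided by more, and I would understate the effect of phosphorylation.

So I need scaffold alone, plus both preparations without scaffold at every dose, with identical beads, washes and loading. I will convert bands to pmol against each protein's standards on the same gel and subtract the matching no-scaffold background. My answer at each dose is corrected phosphorylated protein divided by corrected unmodified protein.

Next to that I will graph scaffold recovery. Nobody knows how commonly it follows binding, so independent repeats must settle it here. A consistent trend with dose or preparation rules it out as a loading control, while mere scatter around scaffold alone permits it.

I will try both calculations to see the gap, call the outcome semiquantitative, and check it by capturing the junction protein through biotin.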